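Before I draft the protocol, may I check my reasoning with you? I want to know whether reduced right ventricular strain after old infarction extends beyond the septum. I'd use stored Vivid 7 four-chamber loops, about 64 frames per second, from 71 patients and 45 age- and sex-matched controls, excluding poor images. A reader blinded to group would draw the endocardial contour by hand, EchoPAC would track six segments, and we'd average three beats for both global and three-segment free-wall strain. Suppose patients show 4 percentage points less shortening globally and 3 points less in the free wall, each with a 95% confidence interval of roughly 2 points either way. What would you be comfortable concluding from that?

Speckle tracking follows the tissue pattern within the region you draw, and 64 frames per second is adequate for that. The six-segment value includes the septum, so an infarcted septum alone could lower it. The three-segment free-wall value is the one that answers your question.

I do wonder about the hand-drawn contour, since retracing can shift an individual's strain by roughly a couple of points. To manufacture a group difference, though, the reader would have to trace patients systematically differently, and yours is blinded and uses one method throughout. Random tracing error shrinks in the means of 71 and 45 people, and what remains is already included in your confidence intervals. It doesn't change my reading.

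I'd be comfortable concluding that, among people with analysable images, those with old infarction have reduced right ventricular longitudinal shortening that extends beyond the septum. The free-wall deficit is about 3 percentage points, with an interval of roughly 1 to 5, alongside a global deficit of 4, roughly 2 to 6. Make free-wall strain your primary endpoint.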